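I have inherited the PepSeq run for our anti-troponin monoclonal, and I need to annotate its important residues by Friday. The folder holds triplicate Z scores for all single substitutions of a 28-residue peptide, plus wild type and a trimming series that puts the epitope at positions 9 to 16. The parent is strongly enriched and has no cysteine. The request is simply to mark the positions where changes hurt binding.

My first impulse is to plot the worst substitution at each position, but that could make the entire peptide look important. Every position has a cysteine variant, and a lone cysteine tends to depress enrichment in this assay regardless of location. I shouldn't expect dimers to rescue those scores through avidity.

So I'll start with positions 1 to 8 and 17 to 28, sorted by incoming amino acid. For cysteine, I'll divide each mean Z by the parent's and take the median. That gives me this antibody's penalty, which I need to measure because the evidence behind the pattern is narrow. Then I'll plot the other flanking variants against the wild-type replicates. I expect some large rises and falls, without any residue consistently going one way.

For the annotation, I'll require mean Z below 5 for at least 12 of 19 replacements, then check that each marked position lies between 9 and 16. A position where only cysteine hurts stays unmarked. My legend will say enrichment, since I haven't measured affinity.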